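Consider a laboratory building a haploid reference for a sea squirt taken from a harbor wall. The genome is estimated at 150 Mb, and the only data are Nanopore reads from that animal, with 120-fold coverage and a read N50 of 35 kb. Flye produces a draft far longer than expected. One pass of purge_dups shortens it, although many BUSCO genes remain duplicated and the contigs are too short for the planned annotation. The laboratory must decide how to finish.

A hastily re-purged and joined assembly could look tidy while still consisting of the same broken contigs. Divergent haplotypes create forks in the assembly graph, and deleting the redundant allelic contigs, called haplotigs, does not undo the resulting breaks. Removing their reads and assembling again lets those regions be rebuilt.

1. Record assembly size, contig N50, and complete and duplicated BUSCO percentages.
2. Identify haplotigs with purge_dups.
3. Align the current reads with LAST and last-split to the entire assembly. Leave the haplotigs in, so that each read can find its own allele.
4. Discard reads assigned to haplotigs, retaining all others, even unaligned ones. For split reads, a sensible but untested rule is to discard those with most aligned bases in haplotigs.
5. Run Flye from scratch on the retained reads. Reads this long permit a 10 kb minimum overlap.
6. Save the assembly and repeat until no haplotigs are found. Reset the purging cutoffs from each new coverage histogram, because filtered regions fall to roughly half depth, which then no longer identifies a haplotig by itself.
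7. Select the round that best combines high contiguity with low duplication. It need not be the final one. Reject rounds that lose appreciable completeness, judged against the draft and close relatives under identical settings.
8. Polish the selection and map the original reads to it. Expect mostly full depth, apart from any hemizygous regions and alleles too divergent to align.

The product is a mosaic of the two haplotypes. Avoid the procedure if both are needed, or if half the coverage would be too little to assemble, and skip it when one purge is adequate. Support is limited to a narrow group of tunicates, with no benchmark against purging plus long-read scaffolding, so measure the improvement over the once-purged draft.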